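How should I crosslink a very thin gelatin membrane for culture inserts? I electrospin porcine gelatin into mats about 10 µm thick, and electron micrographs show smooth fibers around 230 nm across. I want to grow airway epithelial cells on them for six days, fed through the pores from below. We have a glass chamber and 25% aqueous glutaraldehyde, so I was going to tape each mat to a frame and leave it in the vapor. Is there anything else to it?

Spin the gelatin onto a thick mat of polyvinylpyrrolidone (PVP) fibers and crosslink both together. That vapor is very humid, so bare gelatin can swell and fuse even on a frame, while weaker glutaraldehyde sacrifices stability. The PVP collapses into a film, apparently taking up moisture, while the gelatin keeps its shape and diameter.

1. Spin about 175 µm of PVP (1.3 MDa, 10% w/v in ethanol) at 5 mL/h and 10 kV, near 20% humidity and 30 °C.
2. Spin your gelatin on top and store the stack in a desiccator.
3. In a fume hood, enclose it over 25% glutaraldehyde for 90 minutes at room temperature.
4. Clamp it into the insert dry, gelatin toward the cells, without bending the brittle backing.
5. Immerse it to dissolve the PVP, quench in 2 M glycine for four hours, wash twice in buffered saline, and equilibrate in medium.

The evidence is thin, so include an unbacked mat, image both faces, and measure about 100 fibers before and after crosslinking. A film underneath is normal.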